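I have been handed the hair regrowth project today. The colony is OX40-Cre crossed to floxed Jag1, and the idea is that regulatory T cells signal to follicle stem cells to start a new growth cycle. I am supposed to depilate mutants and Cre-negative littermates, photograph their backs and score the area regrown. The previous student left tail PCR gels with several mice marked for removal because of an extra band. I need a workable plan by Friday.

My first question is where else this Cre acts. It recombines extensively in the follicles and epidermis of healthy mice, so I have to treat these as keratinocyte knockouts as well. Poor regrowth against littermates could simply mean that follicles need their own Jag1.

That makes the colony my source of donors. I will reconstitute irradiated, congenic, Cre-negative mice with mutant marrow or Cre-positive marrow with normal Jag1, wait eight to twelve weeks, and confirm chimerism before depilating. Surviving host regulatory cells could cover up a defect, so I favor Rag-deficient hosts. I will also put wild-type marrow into mutants and controls. If slow regrowth follows the host, I should be studying skin. If it follows the donor, purified T cell transfers come next.

I don't know how readily this allele recombines in skin, so I will check sorted keratinocytes and Rosa26 reporter sections. The marked mice stay for now. Tail epidermis could easily supply a strong deleted band, and I will call it inherited only after testing sorted B cells.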